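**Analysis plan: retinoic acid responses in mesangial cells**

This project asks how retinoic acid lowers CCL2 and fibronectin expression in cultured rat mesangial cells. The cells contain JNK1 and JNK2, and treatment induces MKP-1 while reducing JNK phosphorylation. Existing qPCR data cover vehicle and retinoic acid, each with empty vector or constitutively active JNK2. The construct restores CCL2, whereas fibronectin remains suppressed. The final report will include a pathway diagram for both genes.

**Starting interpretation.** We will record JNK2 as insufficient to restore fibronectin and leave that arrow unassigned. CCL2 recovery cannot exclude a role for JNK1, which the construct does not replace.

**Primary comparison.** After confirming that treatment inhibits both isoforms, we will compare each selective knockdown with a nontargeting control, verifying that the other isoform is preserved. Specialization predicts that CCL2 depends on JNK2 and fibronectin on JNK1. Negative single knockdowns will prompt a combined one.

**Supporting comparisons.** Two unrelated pan-JNK inhibitors will be tested without retinoic acid. Retinoic acid receptors and MKP-1 will be depleted in turn during treatment. Protection by MKP-1 depletion will not alone implicate JNK, because ERK and p38 are also substrates.

**Decision rules.** We will label JNK1 the probable mediator if its depletion and both inhibitors lower fibronectin and the upstream depletions blunt suppression. A firmer claim will require rescue by active JNK1. We will draw a JNK-independent route if confirmed family-wide inhibition has no effect on fibronectin or restoring both isoforms fails to recover it.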